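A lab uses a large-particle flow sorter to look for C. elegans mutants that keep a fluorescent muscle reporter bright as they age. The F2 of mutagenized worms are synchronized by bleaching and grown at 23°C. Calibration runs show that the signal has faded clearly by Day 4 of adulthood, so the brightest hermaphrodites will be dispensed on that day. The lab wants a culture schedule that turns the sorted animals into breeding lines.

The schedule follows from what must happen for a sorted worm to found a line. If you screen N animals, a fraction f are true mutants, a fraction s of those pass the gate, and a fraction p of those leave offspring, then

expected mutants recovered = N × f × s × p.

The sorter improves only s. By Day 4, hermaphrodites have largely spent their own sperm, so p is small. Young males replace the sperm, but aged mothers still breed poorly.

Their output can be raised by a one-day pulse of FUdR at the onset of adulthood. Although this DNA synthesis inhibitor normally serves to stop eggs hatching, brief exposure followed by withdrawal gives more late progeny than mating alone. Since you cannot yet know which worms will be bright, you must pulse them all.

1. Grow the eggs on seeded, drug-free NGM at 23°C.
2. At 48 hours after egg preparation, start 25 µM FUdR.
3. At 72 hours, wash the worms onto seeded, drug-free plates.
4. At 144 hours, sort the aged adults without sodium azide.
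5. Pool them with unmutagenized Day 1 males carrying the reporter.
6. Repeat the pulse and sort on the F2 of that cross, where recessive alleles can be homozygous again.
7. Once the population clearly outshines age-matched controls, isolate 8 to 16 worms and retest their lines on Days 4 and 5.
8. Check young adults to exclude lines that are always brighter, and measure lifespan and self-reproductive span to exclude generally slower aging.

Evidence for the pulse is thin and its mechanism is unknown, so measure p before choosing N. Sort pulsed and untreated Day 4 animals of the parent strain, keep each group with and without males, and record viable offspring per mother and the fraction that breed. That fraction estimates p.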